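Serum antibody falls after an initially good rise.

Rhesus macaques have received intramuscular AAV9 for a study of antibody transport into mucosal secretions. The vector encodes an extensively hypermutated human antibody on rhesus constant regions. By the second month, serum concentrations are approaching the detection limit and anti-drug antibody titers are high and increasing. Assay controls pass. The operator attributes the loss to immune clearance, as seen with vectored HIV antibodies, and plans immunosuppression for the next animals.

Accept this diagnosis. The analogy with HIV antibodies becomes unreliable when it is used to condemn an untested, lightly mutated mouse antibody. Such variable domains can persist on rhesus IgG1-LS when delivered by AAV9 with miR-142 target sites, and a small, passing anti-drug response near peak expression would not justify intervention.

This payload is extensively hypermutated, so it shares the feature associated with rejection of the HIV antibodies. Its time course also fits, since the host response keeps growing while the product disappears. There is no reason to treat that as normal settling toward a plateau.

Carry out the routine confirmation. Run pre-dose and later sera together, and check that excess purified antibody competes away the anti-drug signal. Treat mucosal samples collected after the collapse as lacking adequate exposure. Do not simply repeat the injection, because the animals will probably have neutralizing antibodies against the capsid as well.

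Agree on an immunosuppressive regimen with the veterinary team, and use new seronegative animals. Keep monitoring after the drugs stop, since rejection may only be delayed.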